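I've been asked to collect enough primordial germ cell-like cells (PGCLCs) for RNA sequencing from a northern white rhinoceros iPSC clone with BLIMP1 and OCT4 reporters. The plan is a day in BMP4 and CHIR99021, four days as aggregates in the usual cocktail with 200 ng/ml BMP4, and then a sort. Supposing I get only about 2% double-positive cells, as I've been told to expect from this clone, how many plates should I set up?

First I'll split one preinduced batch into aggregates with zero, intermediate and 200 ng/ml BMP4. After BMP4 and CHIR99021, more BMP4 can suppress PGCLC formation, so extra plates might just multiply a poor condition. The zero wells could be my best, so they can't be my negative control. Sequencing needs cell numbers, and a higher percentage doesn't guarantee those, so on day 4 I'll also multiply the positive fraction by live cells per aggregate. If zero wins, I'll stain for SOX17, TFAP2C and OCT4, repeat it, and calculate my plate count from that yield.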